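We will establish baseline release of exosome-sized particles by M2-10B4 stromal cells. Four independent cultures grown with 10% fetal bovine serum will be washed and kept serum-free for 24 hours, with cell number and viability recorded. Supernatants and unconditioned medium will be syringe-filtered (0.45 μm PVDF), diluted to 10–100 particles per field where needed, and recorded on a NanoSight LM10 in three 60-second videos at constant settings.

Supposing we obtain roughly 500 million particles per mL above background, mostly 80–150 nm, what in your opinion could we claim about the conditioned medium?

The count should first be checked against the instrument and the cells. On an LM10, 500 million particles per mL corresponds to roughly 25 per field, so little or no dilution is needed. Assuming roughly 200,000–500,000 cells per mL of medium, it represents 1,000–2,500 particles per cell in 24 hours, or one or two per minute, which is plausible.

The main competing source is residual serum, which unconditioned medium does not control for. Medium with 10% serum might contain roughly 10 billion particles per mL, so about 5% would have to remain to explain the result. If each aspiration leaves 2%, even one wash followed by refeeding reduces liquid carryover to about 4 million per mL. Surface-bound serum material could add more, but is unlikely to dominate after thorough washing.

Serum withdrawal could also produce debris from dying cells. Stromal cells generally tolerate a day without serum, however, and the recorded viability and cell numbers would reveal substantial death. Meanwhile, reuptake and losses to plastic and the filter act in the opposite direction, making the count a net recovered yield that understates total release.

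Provided viability remains high, the supportable claim is that M2-10B4 conditioned medium contains about 500 million predominantly exosome-sized particles per mL above background, consistent with cellular release during 24 serum-free hours. This is a suitable baseline, best also reported per cell. Calling the particles exosomes would require evidence of composition and origin, since tracking cannot distinguish them from other particles of similar size.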